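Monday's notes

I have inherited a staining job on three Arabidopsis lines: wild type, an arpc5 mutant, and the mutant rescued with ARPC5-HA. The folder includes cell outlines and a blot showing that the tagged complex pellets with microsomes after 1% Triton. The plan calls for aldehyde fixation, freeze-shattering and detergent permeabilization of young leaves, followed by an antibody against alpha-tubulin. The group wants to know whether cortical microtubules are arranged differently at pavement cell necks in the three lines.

That blot makes me pause over fixation. When ARP2/3 is the thing being stained, aldehydes followed by detergent can let it escape, however firmly it stays with microsomes. For that job I would crosslink with MBS ahead of the aldehydes and again alongside them.

But my antibody recognizes tubulin. The tagged subunit is here only to rescue the mutant, and nothing I measure depends on its staying in the fixed cell. Aldehydes routinely preserve cortical microtubules, so I will follow the plan as written.

First I will make PEM from 100 mM PIPES, 10 mM EGTA and 4 mM MgCl₂ at pH 6.9. Leaves of matched age will go straight into PEM containing 2% fresh formaldehyde, 0.5% glutaraldehyde and 0.05% Triton for an hour. I must keep this at room temperature, since chilling unfixed cells can depolymerize microtubules.

After two ten-minute rinses in PEM, I will blot the leaves, freeze them between slides in liquid nitrogen and crack them between cold blocks. The fragments then get an hour in PBS with 0.1% Triton, followed by two five-minute washes in PBS with 0.05% Triton and 50 mM glycine to quench leftover aldehyde. I will block with BSA and leave them in anti-tubulin overnight at 4°C. Tomorrow I will wash three times, apply fluorescent secondary antibody for two hours, wash again and mount.

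One sample will go without primary antibody so that I can judge background. I expect some blank cells, because antibodies cannot cross an unbroken wall, and I will score only cracked cells. Before comparing lines, I will check that their arrays are equally well preserved. Then I can collect cortical stacks at fixed settings, hide the genotype labels and measure microtubule orientation at the necks. I have no reason to order an extra crosslinker.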